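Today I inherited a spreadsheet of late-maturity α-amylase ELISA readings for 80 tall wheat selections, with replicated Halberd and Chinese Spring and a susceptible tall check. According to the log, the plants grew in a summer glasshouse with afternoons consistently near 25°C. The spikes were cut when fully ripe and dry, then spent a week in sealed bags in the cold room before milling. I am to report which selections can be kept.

Summer growth, a cold room and tall standards make me pause. Halberd and Chinese Spring carry 7B (LMA-1) resistance, and chilling them during grain filling after a warm start can induce the enzyme. That would loosen any limit built on them, and I would want Hartog and Janz, verified in the same run. The evidence across labs is uneven, so I would also check shocked against unshocked plants myself.

But these spikes were already ripe and dry when they went into the cold. Induction needs developing grain, so that week was simply storage. I have an unshocked screen of tall wheats, in which susceptible lines express without help and both standards are proper negatives.

I will take logs of their optical densities and set the limit at the mean plus three standard deviations, checking that convention against our known lines. Provided the susceptible check is well above it, I will list selections at or below the limit as keepers and mark close calls for a repeat assay.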